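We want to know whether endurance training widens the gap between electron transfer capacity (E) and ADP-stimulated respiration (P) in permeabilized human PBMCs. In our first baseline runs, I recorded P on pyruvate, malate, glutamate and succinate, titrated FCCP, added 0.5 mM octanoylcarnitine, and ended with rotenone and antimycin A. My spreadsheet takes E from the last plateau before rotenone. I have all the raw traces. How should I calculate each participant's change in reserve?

First move your E reading to the FCCP plateau before octanoylcarnitine. That addition can reduce uncoupled flux in PBMCs, so your spreadsheet may understate the reserve or even make it negative. You cannot assume that the loss cancels between visits.

1. Subtract antimycin-resistant consumption from P and the newly marked E.
2. Calculate (E − P)/E for each visit, then subtract each person's baseline value from their trained value. Expect a reserve of very roughly a tenth, with wide scatter, which even modest inhibition could erase. If E remains clearly below P, examine drift and FCCP dosing.
3. Gauge the inhibition as 1 − (flux after/flux before), using antimycin-corrected readings close to the octanoylcarnitine injection. Its size is not established, so run a vehicle injection to distinguish it from drift.
4. Leave octanoylcarnitine out of future capacity runs.

The late injection cannot tell you whether training improves fat oxidation. For that, give a parallel, coupled chamber ADP and 0.1 mM malate, followed by octanoylcarnitine and cytochrome c, and take the rise above the low-malate rate.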